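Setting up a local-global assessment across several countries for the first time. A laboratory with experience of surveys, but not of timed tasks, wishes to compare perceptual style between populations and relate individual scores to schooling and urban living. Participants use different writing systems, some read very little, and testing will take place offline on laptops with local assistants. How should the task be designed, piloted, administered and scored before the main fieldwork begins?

I'd use untimed similarity matching with geometric shapes, which avoids letters and speeded keypresses. Matching also tends to give more stable individual scores than tasks that tell people which level to attend to. Participants see a triangle made of squares, for example, and point to whichever of two figures seems more alike, one sharing its outline and the other its elements.

Use about 30 trials plus six unambiguous catch trials, balancing sides and varying element density. Run PsychoPy offline with fixed figure size and viewing distance. Record back-translated instructions, practise with identical matches, and have assistants enter choices without feedback. Back up daily.

Pilot with 20 to 30 people per site, including the least schooled. Ask them to explain their choices, adjust density if nearly all are global, and retest a week later.

Score the proportion of global choices. Use mixed logistic regression to estimate schooling and urban effects within sites, adjusting for age and acuity.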